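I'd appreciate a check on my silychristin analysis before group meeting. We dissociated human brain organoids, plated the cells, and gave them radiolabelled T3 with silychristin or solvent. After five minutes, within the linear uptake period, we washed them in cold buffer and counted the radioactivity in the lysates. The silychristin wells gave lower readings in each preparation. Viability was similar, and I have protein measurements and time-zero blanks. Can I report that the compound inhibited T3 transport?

A percentage taken straight from raw counts would probably understate the inhibition, because label stuck to cells and plastic contributes to both groups. Correct for that, and your reading is sound.

A fall in signal is the wrong thing to demand when organoids receive silychristin and T3 for weeks and the signal is HR, KLF9 or DIO3 expression. Those transcripts can rise, so inhibition must then be judged from T3 depletion in the medium. You counted the hormone entering cells over five minutes. No transcriptional response stands between transport and your measurement, and the standard uptake analysis applies.

Subtract the time-zero blank from each well and divide by its protein content. Calculate percent inhibition as 100 × (1 − corrected uptake with silychristin / corrected uptake with solvent). Average technical wells within each preparation, then give the mean and confidence interval across independent preparations.

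If the decrease holds, report that silychristin inhibited T3 uptake, consistent with MCT8 blockade. Some remaining uptake is unsurprising, since other transporters also carry T3.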